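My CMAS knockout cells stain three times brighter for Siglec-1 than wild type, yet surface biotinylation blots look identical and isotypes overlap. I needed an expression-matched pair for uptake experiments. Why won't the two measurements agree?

Most likely your antibody sees Siglec-1 better without sialic acid. In wild type, cis ligands can mask it even from a high-affinity antibody such as 7-239, whereas the blot ignores occupancy, so your pair may already be matched.

- To test masking, treat both lines with sialidase for an hour at 37°C and restain. Wild type should rise towards the knockout. If so, match using that stain or, for human Siglec-1, clone 7D2, which is less sensitive to masking although it also blocks ligand binding. Masking varies between cells, so confirm that 7D2 changes little with sialidase in yours.
- If the gap remains, the blot may be saturated, or biased if you used periodate labelling, which needs sialic acid. Use amine-reactive biotin and dilute the lysate serially before pulldown. If the difference proves real, sort for overlapping expression after sialidase.

Unmasking can itself increase uptake, so include sialidase-treated wild type or a CMAS rescue in those experiments.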